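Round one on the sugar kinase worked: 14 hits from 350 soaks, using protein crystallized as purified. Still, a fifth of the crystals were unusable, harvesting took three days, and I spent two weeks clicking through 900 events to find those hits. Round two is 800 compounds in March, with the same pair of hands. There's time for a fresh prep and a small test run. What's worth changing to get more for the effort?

I'd put the effort into more uniform crystals. Your 4% hit rate is respectable, but scaling up unchanged means about seven days of harvesting and 2,000 events.

Start by sorting the old events by site. If the false ones crowd around the cleft or hinge, suspect variable domain closure, possibly from sugar or nucleotide carried through purification. Scattered events point towards ice or poor data instead.

Split the fresh prep into protein as purified, protein with 5 to 10 mM sugar, and protein with 2 mM ADP and 5 mM magnesium chloride. Compare about ten mock-soaked crystals of each, and soak two or three known hits. Choose the most consistent form that still binds them, bearing in mind that each ligand blocks its own pocket. If neither additive helps, keep your proven form.

To reduce losses, check whether the failures followed particular plates, compounds or soak times. Microseed from a dilution series for evenly sized crystals, and test 5, 10 and 20% DMSO for one and three hours, judging by diffraction. Try growing them with enough cryoprotectant to mount directly. Acoustic dispensing and a Crystal Shifter are worth travelling for, since they could bring harvesting down to two or three days. Without them, consider cocktails of three or four differently shaped fragments, at the cost of lower concentrations and follow-up single soaks.

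For the analysis, collect about 40 solvent controls, build a good ground-state model, and cluster the datasets before PanDDA, or use PanDDA 2. Inspect by site and event strength, leaving blobs that recur with unrelated compounds until last. You can tune this now on round one: find the ranking that brings all 14 hits near the top, then spot-check the rejects in March.

Finally, run the first 100 compounds with a known hit included, and look at the results before committing the other 700.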